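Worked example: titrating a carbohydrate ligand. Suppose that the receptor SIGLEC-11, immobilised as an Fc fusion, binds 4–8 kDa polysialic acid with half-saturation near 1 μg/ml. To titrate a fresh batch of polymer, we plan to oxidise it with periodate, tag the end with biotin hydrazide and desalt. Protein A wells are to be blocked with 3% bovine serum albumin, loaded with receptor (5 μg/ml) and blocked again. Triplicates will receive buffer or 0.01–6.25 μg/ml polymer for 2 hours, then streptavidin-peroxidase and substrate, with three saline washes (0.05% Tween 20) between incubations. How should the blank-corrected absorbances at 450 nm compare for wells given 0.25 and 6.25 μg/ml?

The 6.25 μg/ml wells should give roughly four times the absorbance of the 0.25 μg/ml wells, provided colour development stays in the linear range.

For simple saturable binding, fractional occupancy is c/(K + c), with K near 1 μg/ml. At 0.25 μg/ml this is 0.25/1.25, or 0.20, and at 6.25 μg/ml it is 6.25/7.25, or 0.86. Their ratio is about 4.3. Periodate attacks the free side chain of the non-reducing terminal residue and spares the internal α2,8-linked units, so each chain carries about one tag and remains largely intact.

Might the tag or the sugar simply stick to the plate? That would add a signal rising with dose and inflate the ratio, but it would need to survive repeated detergent washes. A short, hydrophilic polyanion with one small biotin has little affinity for a twice-blocked surface of negatively charged albumin, so its contribution should be minor at these concentrations.

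A 25-fold increase in polymer thus gives only about a fourfold increase in signal, because the receptor is approaching saturation.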